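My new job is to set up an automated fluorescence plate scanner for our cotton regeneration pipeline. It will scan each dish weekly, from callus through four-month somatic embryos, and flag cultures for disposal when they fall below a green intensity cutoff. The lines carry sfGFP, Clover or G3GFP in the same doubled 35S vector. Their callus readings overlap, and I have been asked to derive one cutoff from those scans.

Green proteins that match in cotton callus can separate in embryos: G3GFP pales while sfGFP and Clover stay bright. My cutoff could therefore discard good cultures. Doubled 35S can remain strong at four months, making the variant my first suspect for fading.

The evidence is qualitative, so I need my own calibration. I will scan several independent lines per variant as callus and stage-matched embryos, fix the gain, subtract empty-vector background and divide by sfGFP. Any variant whose ratio consistently drops stays out of automatic disposal.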